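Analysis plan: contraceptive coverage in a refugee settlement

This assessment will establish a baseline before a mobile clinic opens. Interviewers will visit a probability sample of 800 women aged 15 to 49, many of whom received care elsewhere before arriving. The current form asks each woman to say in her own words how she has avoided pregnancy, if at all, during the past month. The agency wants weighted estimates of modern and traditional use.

Volunteered answers can miss substantial modern use, and naming implants and injectables sometimes doubles their reports. We will therefore describe and ask about every unmentioned method with every woman, recording those answers separately. We will calculate weighted percentage-point changes in modern-only (ΔM), traditional-only (ΔT) and combined use (ΔC). The modern gain, ΔM + ΔC, should exceed the traditional gain under most-effective-method coding (ΔT) and may rival it when all methods count (ΔT + ΔC). Because evidence is mixed and overreporting is possible, we will pilot locally and check insertion and injection dates.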